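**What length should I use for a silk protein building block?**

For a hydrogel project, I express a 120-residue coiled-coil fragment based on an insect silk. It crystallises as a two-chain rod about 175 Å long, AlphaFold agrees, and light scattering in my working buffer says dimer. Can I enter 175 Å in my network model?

**Best answer**

Taking the crystal length once the mass matches is customary, but mass cannot distinguish your rod from two bundled hairpins. AlphaFold can share the crystal's packing preference, leaving your input up to twofold too long.

Run small-angle X-ray scattering with inline size exclusion. Take the length from the distance distribution's endpoint. Plot ln[qI(q)] against q² and calculate the cross-sectional radius, Rc = √(−2 × slope), within qRc < 1.3. Keep your value if you find about 180 Å and 8–9 Å. Roughly 90 Å and 10–14 Å suggests a folded-back, four-helix block.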